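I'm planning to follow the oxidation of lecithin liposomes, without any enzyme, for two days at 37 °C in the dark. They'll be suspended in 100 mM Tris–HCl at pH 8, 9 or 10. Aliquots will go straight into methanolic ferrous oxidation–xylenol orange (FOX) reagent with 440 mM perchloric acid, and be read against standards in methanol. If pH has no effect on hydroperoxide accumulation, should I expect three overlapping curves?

I wouldn't count on it. Each aliquot brings its own medium into the assay, and your standards share none of them. When a medium alters the signal per molecule, it stretches an entire time course, so identical processes appear to run at different speeds. Subtracting a starting value can't undo that.

I suspect your curves would fan out, with pH 10 on top, and suggest that alkali accelerates oxidation. In Tris, cumene hydroperoxide gives about twice as much FOX signal at pH 10 as at pH 8, despite the large acid excess. The mechanism is unknown, and I can't promise the same size of effect with phospholipid hydroperoxides.

You can settle it before starting. Prepare a dilution series and blank in each of the three buffers, using your working batches at 100 mM and preferably a phospholipid hydroperoxide standard. Mix 30 µL with 150 µL of reagent and read at 570 nm after 15 minutes. Unequal slopes would confirm the suspicion. Convert every liposome reading with the slope from its own buffer before overlaying the time courses.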